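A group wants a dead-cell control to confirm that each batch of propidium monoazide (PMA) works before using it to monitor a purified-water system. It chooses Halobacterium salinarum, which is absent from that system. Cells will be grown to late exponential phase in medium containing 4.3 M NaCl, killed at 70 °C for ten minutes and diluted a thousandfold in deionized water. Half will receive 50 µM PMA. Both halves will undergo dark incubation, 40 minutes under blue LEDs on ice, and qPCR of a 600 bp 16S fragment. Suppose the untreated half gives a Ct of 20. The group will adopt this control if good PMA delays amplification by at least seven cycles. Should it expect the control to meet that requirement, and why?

Follow the cells through the procedure first. Halobacterium salinarum has a protein coat that needs concentrated salt to hold together. After heating and a thousandfold dilution in deionized water, the cells should burst, so PMA will mostly meet free DNA.

Does that spoil the control? The qPCR counts copyable templates, whether or not they were inside cells. Good PMA binds exposed DNA and, under light, modifies it so that it cannot be amplified or recovered. Lysis therefore helps. This control will say little about entry into dead bacteria in the water system, but its job is to show that a batch is chemically active.

Salt is the obvious threat, because molar concentrations weaken the binding of a positively charged dye to DNA. However, the dye arrives after dilution, when sodium chloride is only 4.3 mM, and magnesium from the medium has fallen by the same factor. The red pigments absorb blue light, but should be far too dilute to shade the sample. Likewise, there should be too little DNA and debris to use up 50 µM dye. Forty minutes of illumination is generous, and ice limits heating without stopping the photochemistry.

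Next comes the arithmetic. Seven cycles means about a 128-fold reduction, leaving under 1% of templates usable. If blocking lesions fall randomly, that takes an average of about five per target, a modest demand across 600 base pairs. The treated half must reach Ct 27, still earlier than the trace reagent DNA that usually limits 16S assays.

A delay could also arise if leftover dye inhibited the PCR or interfered with its fluorescence, which might let a poor batch pass. That matters mainly if samples enter the reaction without purification.

Yes, the group should expect good PMA to meet the requirement, and I am quite confident of that forecast. On the first run, I would add an unrelated control template to both halves after illumination and confirm that it amplifies equally.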